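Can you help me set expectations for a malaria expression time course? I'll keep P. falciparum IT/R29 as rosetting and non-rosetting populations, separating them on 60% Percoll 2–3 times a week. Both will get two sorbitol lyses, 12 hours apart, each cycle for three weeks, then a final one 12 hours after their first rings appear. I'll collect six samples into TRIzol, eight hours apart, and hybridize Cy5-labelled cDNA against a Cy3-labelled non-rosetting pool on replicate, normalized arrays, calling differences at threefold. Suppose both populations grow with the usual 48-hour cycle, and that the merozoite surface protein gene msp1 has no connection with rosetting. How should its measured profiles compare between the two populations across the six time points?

What does the msp1 spot actually report? It gives us that transcript's abundance in a sample relative to the common pool. Since msp1 is low in rings and rises steeply as schizonts develop, it is effectively a clock. If one culture ran ahead of the other, we could see a difference with no link to rosetting at all.

So let's size that offset. If we take, roughly, a thirtyfold rise over twelve to sixteen hours, we need the populations to be about four or five hours apart to produce a threefold gap on the slope. Our cultures have the same cycle length, have had three weeks of paired sorbitol treatments, and get their final lysis timed from their own first rings. Each still contains a spread of ages, but a similar spread just broadens both curves. What matters is the difference in mean age, which is likely to be only an hour or two. That would give roughly 1.3- to 1.8-fold differences on the steepest stretch and less near the peak. Smears at each harvest and other stage-specific genes on the array will show how closely we matched them.

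Could the Percoll selection itself shift the ages? It can favour different stages in the two fractions, but the repeated synchronization and final timing reset that before we sample. Both populations also share the same msp1 allele, dye and reference, so we are comparing them on the same scale.

We should expect two closely matching profiles, low through the ring and early trophozoite samples and climbing to a peak in the late samples, around 40 to 48 hours after invasion, with a possible fall if the last harvest catches reinvasion. Although msp1 will change greatly over time within each population, the difference between populations at matched times should stay below threefold, so it should not be called as associated with rosetting.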